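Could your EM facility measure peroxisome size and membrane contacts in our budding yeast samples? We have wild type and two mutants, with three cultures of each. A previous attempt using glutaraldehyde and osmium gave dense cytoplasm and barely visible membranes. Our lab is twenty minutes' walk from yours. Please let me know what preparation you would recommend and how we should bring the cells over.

Yes, this is a good fit for thin-section EM, and I'd recommend high-pressure freezing with freeze substitution. Your earlier result is typical of yeast, where the wall hinders osmium penetration and packed ribosomes obscure membranes.

Please bring live, unfixed cultures, about 20 ml each at OD600 0.5 to 1, in their own medium. Carry them with plenty of headspace in an insulated box near growth temperature. Twenty minutes is fine, but don't chill or pellet them, as stress can alter contacts. They should recover on a shaker here before being filtered and frozen. If it suits your question, induce overnight in oleate, since glucose-grown cells have few, small peroxisomes.

I'd substitute in acetone with 1% osmium, 0.1% uranyl acetate and up to 5% water for membrane contrast, then embed and cut 70 nm sections. If membranes remain faint, permanganate fixation shows them clearly and works for sizing, though it is less reliable for contact distances.

Plan on about 50 systematically sampled peroxisome profiles per culture, scored blind with a preset contact threshold such as 30 nm. Sections underestimate diameter but allow comparison between strains, while full contact areas need tomography.

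Let's pilot one wild-type culture before committing all nine. Please send your growth conditions, the contacts of interest and some possible dates.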